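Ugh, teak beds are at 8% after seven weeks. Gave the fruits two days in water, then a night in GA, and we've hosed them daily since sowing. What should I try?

Try alternate wetting and drying. Soak the fruits overnight, spread them in full sun all day, and repeat for one to two weeks. Teak's main barrier is its hard stone, which cycling helps to open. Your GA probably stayed mostly in the corky outer layer, where hosing could wash it out.

First, though, dig up 50 fruits and crack them. Firm white seeds point to dormancy, so go ahead with cycling. If most are empty, which is common in teak, sow more heavily or change supplier. Mushy seeds suggest wet beds, so raise them, add sand and water less. Remove any shade too, as teak germinates best in soil around 30 °C or a little warmer.

For the next sowing, compare 100 fruits each of your current method, cycling alone, and cycling with the corky layer rubbed off before your GA soak. Sow about 1 cm deep in the real beds with normal watering, and compare at four to six weeks. Getting 30 to 50% of fruits to sprout is respectable. If all three are poor and the lot is fresh, store it dry for several months and retry.

Don't clear the old beds, because teak often keeps coming up for months.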